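This method is for nuclease probing of R-loops on DNA with a nicked nontemplate strand. RNase H is normally expected to restore the duplex and erase S1 sensitivity, but a nick can reverse that result. On linear DNA carrying the GC-skewed SNRPN region, nicked and then transcribed in vitro by T7 polymerase, RNase H and S1 together produce clear cleavage products that S1 alone does not. Protruding forks and compact blobs, visible by atomic force microscopy, also survive RNase H alone, whereas unnicked DNA loses its visible structures.

The hybrid shields the template strand, so removing the RNA while S1 is present lets S1 break the molecule. The surviving forks probably consist of displaced strand that has folded into hairpins and resists reannealing. Cleavage alone does not prove folding, since S1 could instead destroy the free flap and leave nothing to reanneal.

Run nicked and unnicked DNA, transcribed and untranscribed, with neither enzyme, each alone, and both. One workable setup uses efficiently nicked DNA, linearized so that the fragments will separate, with both enzymes added together at an S1 dose that barely cuts nicked, untranscribed DNA.

For a molecule of length L, a nick at distance n from the upstream end, and a hybrid extending h beyond the nick, expect a sharp band at n and a smear near L − n − h. A rough estimate for h is 100–200 nucleotides. Strong cleavage requires the nick, transcription and both enzymes. S1 alone mainly removes the slowly migrating R-loop smear.

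Verify hybrid removal separately, for example by loss of the S9.6 antibody supershift. Do not take lost bisulfite footprints as proof of reannealing, since they nearly vanish after RNase H even when atomic force microscopy still shows structures.

Fork formation varies with nick position, probably reflecting how well the flap folds, and a nick can induce abundant R-loops without evident downstream forks. With other sequences, other polymerases or DNA from cells, include the inexpensive single- and double-enzyme controls anyway.

Before relying on RNase H as a negative control for nicked DNA, compare simultaneous digestion with RNase H followed by S1 after several delays. If cleavage requires simultaneous digestion, first try completing RNase H treatment before adding S1.

Keep the usual interpretation for unnicked DNA. For nicked DNA, default to treating RNase H as removing the RNA, without assuming that it restores the duplex.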